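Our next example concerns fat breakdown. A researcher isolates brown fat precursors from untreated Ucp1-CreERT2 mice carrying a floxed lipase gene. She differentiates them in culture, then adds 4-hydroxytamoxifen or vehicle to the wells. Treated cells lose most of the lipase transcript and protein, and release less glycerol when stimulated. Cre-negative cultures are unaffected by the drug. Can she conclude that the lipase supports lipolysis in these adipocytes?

She can. Remember that when you give tamoxifen to a whole mouse, this driver can also recombine in a few choroid plexus cells, even though hypothalamic and peripheral qPCR look normal. For that experiment, you would name the site and survey a fluorescent reporter cross before picking tissues.

Here, however, induction happened in a dish of fat cells. No choroid plexus was present to contribute. So normalize glycerol release to cell content, compare treated and vehicle wells across independent preparations, and report the effect in cultured brown adipocytes.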